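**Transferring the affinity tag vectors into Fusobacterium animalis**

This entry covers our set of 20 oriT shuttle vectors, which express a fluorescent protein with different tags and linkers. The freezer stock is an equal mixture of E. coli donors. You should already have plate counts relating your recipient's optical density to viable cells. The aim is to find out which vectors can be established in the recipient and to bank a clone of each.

A small, hurried mating makes sound vectors look defective, because only 10^-8 to 10^-7 of untreated recipients become transconjugants.

1. Harvest at least 12 billion recipients, because covering this set takes about 120 independent transfers.
2. Incubate them in 12% ethanol for 15 minutes, which can make transfer about four times as efficient. Do not substitute 42°C, which may achieve nothing.
3. Wash before mixing, to keep ethanol off the donor.
4. Compare colony totals with an untreated control, since the benefit is uncertain outside one strain.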